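A structural biologist whose protein leaves a sizing column at the four-subunit position would naturally assume that it matches its four-subunit crystal structure. But elution also reflects shape and dissociation, and a six-subunit assembly can emerge there too. A reading that two candidates would both produce cannot choose between them.

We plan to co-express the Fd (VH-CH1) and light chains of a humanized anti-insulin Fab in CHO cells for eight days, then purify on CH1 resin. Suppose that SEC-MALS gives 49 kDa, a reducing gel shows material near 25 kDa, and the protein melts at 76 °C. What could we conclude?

These are all properties that different assemblies can share, so a rival would be mistaken for the favourite.

| Role | Sizing column | Fab preparation |
|---|---|---|
| Expected | Four subunits | Fd–light |
| Rival | Six subunits | Fd–Fd |
| Shared reading | Elution position | Capture, size, gel, melting |

Calling this pure Fab could overstate the active concentration. Light scattering can correct the column's error, but here the true masses nearly coincide.

Some humanized heavy chains escape BiP retention and are secreted as stable, disulfide-linked homodimers even during light-chain co-transfection. The results would therefore fit Fab, Fd homodimer or a mixture. Report them that way until non-reduced intact LC-MS has been compared with the calculated Fd–light, Fd–Fd and light–light masses.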